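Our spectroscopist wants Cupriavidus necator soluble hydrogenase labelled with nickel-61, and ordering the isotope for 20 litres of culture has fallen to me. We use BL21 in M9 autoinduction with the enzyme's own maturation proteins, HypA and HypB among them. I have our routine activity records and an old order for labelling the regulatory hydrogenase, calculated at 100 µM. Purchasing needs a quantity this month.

Reusing that concentration could mean buying a hundredfold too much. Although IPTG-induced regulatory hydrogenase can profit from 100 µM even with a permease, ours usually manages on 1 µM without one, and gains nothing or suffers at 25–100 µM. The reason is unknown and the evidence mixed, so I'll check with ordinary NiCl2 first.

I'll measure growth and specific activity in triplicate at 0, 0.3, 1, 5, 25, 100 and 500 µM. The lowest concentration giving maximal activity, multiplied by 20 litres, is my order in micromoles, before handling losses.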